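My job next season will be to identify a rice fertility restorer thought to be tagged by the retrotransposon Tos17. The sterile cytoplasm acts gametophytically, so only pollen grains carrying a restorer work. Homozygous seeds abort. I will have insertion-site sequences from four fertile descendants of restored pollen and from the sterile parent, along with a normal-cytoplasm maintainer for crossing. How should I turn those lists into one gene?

My instinct is to intersect the four lists, but then one absence could erase the answer. In Mu-tagged CMS-S maize, the causal insertion sometimes goes undetected in a fertile relative. That could reflect missed detection, mixed samples or a new restorer elsewhere, although direct evidence for the last is thin. Whether true noncarriers arise in rice isn't established, so I'll check my own exceptions.

First, I'll remove the sterile parent's insertions and retain those in at least three descendants. Any perfect match gets tested first, with near misses next if it fails.

Second, I'll genotype the fertile plants by PCR and repeat negatives with controls. I don't want to spend a season explaining a sequencing gap.

Third, I'll cross each confirmed fertile noncarrier to a carrier with the sterile cytoplasm. The seed abortion makes this informative. About half defective seeds would indicate the same locus, and I'd suspect a linked gene or another lesion in my candidate. Normal seeds would point to a different restorer, and that plant would stop counting against it.

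Fourth, I need to separate linked insertions, since even a distant one on the same chromosome could pass. I'll pollinate a sterile-cytoplasm carrier with the maintainer, genotype the offspring, and find the recombinant class with about half starch-filled pollen. I'll score several plants per class. In maize, recombinants without the causal insertion can fill some pollen without shedding it, and stunted carriers can score low, so I'll watch for both here.

Fifth, I'll seek independent alleles that restore fertility and fail to complement seed abortion. A 5′ untranslated region insertion without a phenotype would settle nothing.

So I'll keep the three-of-four insertions on my list and let these tests choose the gene.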